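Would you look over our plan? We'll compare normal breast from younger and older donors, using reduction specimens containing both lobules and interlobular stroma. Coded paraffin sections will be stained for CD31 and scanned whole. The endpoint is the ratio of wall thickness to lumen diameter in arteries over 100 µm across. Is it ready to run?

Observer bias would be most reviewers' concern, but your slides are coded.

I did pause at one stain being used on a mixture of vessel types, since any type lacking the marker gets treated as absent. Most normal lobular capillaries can show CD36 without detectable CD31 or von Willebrand factor, unlike the CD31-positive vessels of carcinomas. The evidence across labs is mixed, so someone measuring total density should check for that undercount and accept validated vessels with either CD36 or CD31.

Your slides may well miss those capillaries too. But none approaches 100 µm, so finding them all would add nothing to your dataset. Arteries that large are outlined by CD31 and recognisable by their walls. Run the CD31 protocol as planned.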